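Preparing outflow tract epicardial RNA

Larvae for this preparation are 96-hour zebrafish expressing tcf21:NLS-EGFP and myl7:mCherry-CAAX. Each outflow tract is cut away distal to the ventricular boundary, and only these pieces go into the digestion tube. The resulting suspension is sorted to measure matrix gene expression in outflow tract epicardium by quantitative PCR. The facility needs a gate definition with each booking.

Use the ordinary EGFP-positive, mCherry-negative gate. That gate can distort whole-heart preparations, because it rejects weakly red epicardial cells on the ventricle and probably shifts the sample toward the outflow tract. Here the ventricles never enter the tube, and the outflow tract is the intended subject, so there is no ventricular population to preserve.

1. Bring nonfluorescent and single-color tissue prepared in the same way. The operator needs it to establish background and correct spillover.
2. Select live singlets using scatter, pulse shape and a viability dye, because dead cells and aggregates compromise the RNA sample.
3. Collect green events below the red threshold. Rejecting red events helps keep out any muscle carried over from the cut edge.
4. Sort into lysis buffer and freeze promptly, since these small pieces yield little RNA.
5. Verify epicardial markers and low sarcomeric transcript levels as the routine purity check, then measure the matrix genes.
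6. Record the material as tcf21-positive outflow tract epicardium, so that later users know which region the measurements describe.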